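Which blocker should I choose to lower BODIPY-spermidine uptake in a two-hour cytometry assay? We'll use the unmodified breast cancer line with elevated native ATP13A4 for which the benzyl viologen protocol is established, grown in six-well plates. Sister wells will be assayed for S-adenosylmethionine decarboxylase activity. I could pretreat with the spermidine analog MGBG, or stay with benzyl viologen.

Best answer: A drug known only by its effect on whole cells invites caution, since it may hit a step that some cell types bypass. That is possibly why benzyl viologen fails in non-tumorigenic breast epithelial cells overexpressing ATP13A4, making an active transporter look idle. In those cells you would compete uptake down with a 30-minute pretreatment of 10 µM MGBG.

For that trouble to arise, though, you have to change the cells or the transporter, and you are changing neither. Yours is the very line in which benzyl viologen lowers native uptake. MGBG would lower it too, but also inhibits the decarboxylase you intend to measure. Stay with benzyl viologen at 1 mM for 90 minutes, then label, wash and compare with vehicle as usual.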